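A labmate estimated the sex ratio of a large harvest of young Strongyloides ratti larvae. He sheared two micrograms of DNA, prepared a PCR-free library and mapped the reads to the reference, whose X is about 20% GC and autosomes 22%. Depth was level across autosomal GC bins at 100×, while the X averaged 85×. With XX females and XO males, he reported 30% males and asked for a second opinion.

His estimate stands. The concern with this species arises in amplified libraries, where the slightly AT-richer X may fall to around 0.7 of autosomal depth even in females. That finding varies between labs and is best checked with matched female controls.

His library was PCR-free, however, and its level coverage across GC bins confirms that composition is not distorting depth. He can use the normal female baseline of 1. The male fraction is 2(1 − 0.85), or 30%, provided the larvae contributed similar amounts of DNA.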